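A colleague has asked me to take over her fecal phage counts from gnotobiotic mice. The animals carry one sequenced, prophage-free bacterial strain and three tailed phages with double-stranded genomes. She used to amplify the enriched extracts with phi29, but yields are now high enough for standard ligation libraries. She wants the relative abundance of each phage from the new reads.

I would hesitate if this community contained single-stranded viruses. Standard libraries undercount them, while both phi29 and tagged reverse transcription taken straight into PCR may favor them. But all three phages here are double-stranded, so that concern does not apply.

I will map reads to the three genomes, divide each count by genome length, and scale the results to sum to one. Since labs report mixed findings on workflow bias, I will make my usual check of coverage and unmapped reads, then send her the proportions.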